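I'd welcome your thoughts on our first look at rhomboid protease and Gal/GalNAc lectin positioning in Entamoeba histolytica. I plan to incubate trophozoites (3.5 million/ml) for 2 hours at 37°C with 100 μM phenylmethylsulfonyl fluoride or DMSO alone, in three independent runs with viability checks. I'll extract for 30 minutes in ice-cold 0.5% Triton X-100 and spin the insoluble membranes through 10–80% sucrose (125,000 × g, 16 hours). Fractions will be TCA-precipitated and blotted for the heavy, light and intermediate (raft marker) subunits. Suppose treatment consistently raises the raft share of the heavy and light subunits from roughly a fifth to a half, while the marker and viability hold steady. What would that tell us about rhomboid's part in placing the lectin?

I first ask what makes PMSF a serine protease inhibitor. Its reputation comes from soluble enzymes such as chymotrypsin, whose accessible, highly reactive serine is readily sulfonylated. Rhomboids are unrelated enzymes with a serine–histidine dyad buried in the membrane, and those characterised are generally inhibited poorly or not at all by PMSF, even at concentrations well above 100 μM. PMSF also hydrolyses within tens of minutes in warm, near-neutral medium, so exposure dwindles during the two hours. For the shift to report on rhomboid, the amoebic enzyme would have to be unusually sensitive, and nothing here shows that it is.

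Meanwhile, PMSF can react with other serine proteases, esterases and lipases. Those could include enzymes that remove palmitate or remodel membrane lipids, either of which might change detergent partitioning. Steady viability and an unchanged intermediate subunit argue against general damage or wholesale raft disruption, but cannot identify the target.

I also wonder about the extraction, since trophozoites contain far more cysteine protease activity than the mammalian cells on which flotation was developed. Digestion after lysis could distort the shares, but it would have to differ between both treatments and fractions. Cold handling with E-64 and intact bands with similar total recovery would make that a minor concern.

I would conclude that PMSF treatment reproducibly increases the association of the heavy and light subunits with buoyant, detergent-resistant membranes, most likely through something other than rhomboid. The result would neither establish nor exclude a role for rhomboid. To test that, I would repeat the flotation in EhROM1-silenced cells with and without PMSF, ideally with rescue by active versus catalytically dead enzyme. A shift that persists with PMSF after silencing would point to another target. 3,4-Dichloroisocoumarin is a more credible rhomboid inhibitor, but it is also broad and would need a substrate-cleavage assay to confirm inhibition.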